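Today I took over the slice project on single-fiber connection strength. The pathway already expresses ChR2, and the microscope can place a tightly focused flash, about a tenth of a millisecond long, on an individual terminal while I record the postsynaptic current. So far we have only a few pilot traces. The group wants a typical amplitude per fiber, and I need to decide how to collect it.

My instinct is to use as little light as possible, but that could change the very thing I am measuring. A terminal that is only just excited may release about one vesicle, after a long and variable delay. I could end up reporting some 40% of the unitary current.

So each terminal gets its own recruitment curve. I will climb from subthreshold energy in blocks of 80–100 trials, scan at least 10 ms after every flash, and track failures, success size, latency and jitter. A sigmoid fitted to the mean response will give a half-recruitment energy for comparing sites. My amplitude will come from the start of the plateau, where size and failures have settled and timing is crisp. A further jump would make me suspect another fiber.

The tight focus has to do the isolating. I will keep that energy, move off target in 2 µm increments, and require silence within about a spot diameter. I will also test TTX sensitivity.

Results vary between labs, so I will check both threshold and plateau events against minis and electrical responses before assuming that our pathway shows this effect.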